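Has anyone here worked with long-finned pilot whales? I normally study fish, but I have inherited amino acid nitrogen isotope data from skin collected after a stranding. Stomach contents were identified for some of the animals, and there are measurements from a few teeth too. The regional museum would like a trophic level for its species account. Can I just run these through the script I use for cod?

Try the proline–phenylalanine equation, TP = 1 + (Pro − Phe − 3.1)/4.5, and accept it only if it matches known diets for pilot whale skin. Your cod script probably assumes that the glutamic acid–phenylalanine gap grows 7.6‰ per level. In cetaceans it tends to grow less, so the answers come out low.

For the check, weight each prey's trophic position by its share of the diet, sum these, and add one. If the proline estimate is far off, don't give it to the museum. The equation is plausible for Norwegian killer whale skin, but evidence elsewhere is thin and inconsistent. It can overshoot in one species and undershoot in another, reversing their order.

Keep the teeth separate, since they need their own validation, and compare only skin from this population. Describe the figure as an estimate, uncertain by about 1.5 levels near TP 4.

Should you later want modest feeding differences, don't count on threonine. Cluster untransformed multi-amino-acid profiles with Euclidean distance and complete linkage, then interpret the groups using animals whose diets you know.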